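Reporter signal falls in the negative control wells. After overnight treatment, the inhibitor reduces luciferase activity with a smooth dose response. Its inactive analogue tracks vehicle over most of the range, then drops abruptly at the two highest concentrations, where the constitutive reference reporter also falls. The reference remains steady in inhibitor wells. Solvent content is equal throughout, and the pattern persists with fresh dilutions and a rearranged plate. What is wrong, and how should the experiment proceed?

The analogue is most likely toxic at its two highest concentrations, since both reporters fall together. Losing target activity doesn't make a compound harmless, and a control can be more toxic than the inhibitor itself. The inhibitor's steady reference suggests its effect is specific, and your checks already exclude solvent, dilution and position effects.

1. Test toxicity first by inspecting the cells and running a parallel cell count or other luciferase-independent viability assay. Titrate both compounds using your assay's cell density, medium and exposure time. Fewer or rounded cells would confirm it, and a shorter treatment, around 6 hours, may avoid it.

2. Check for precipitation, which also starts abruptly and can itself injure cells. Incubate those concentrations overnight in cell-free medium and look for crystals or haze. If present, stay below that limit.

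3. If cells are healthy and the medium is clear, add analogue to untreated reporter lysate just before reading. An immediate drop indicates luciferase inhibition or quenching, while no drop points to general suppression of expression.

Proceed with matched doses in the range where the analogue leaves the reference and viability unchanged, using twofold steps to locate the cutoff. If the inhibitor achieves most of its effect there, the experiment stands. Compare the top two inhibitor doses with vehicle, measuring viability in parallel, and report them as lacking a valid analogue control. Show both raw signals because ratios can hide the drop.

If you need those doses, check the analogue's purity or use another inactive analogue, and confirm the inhibitor's effect by qPCR of an endogenous target gene.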